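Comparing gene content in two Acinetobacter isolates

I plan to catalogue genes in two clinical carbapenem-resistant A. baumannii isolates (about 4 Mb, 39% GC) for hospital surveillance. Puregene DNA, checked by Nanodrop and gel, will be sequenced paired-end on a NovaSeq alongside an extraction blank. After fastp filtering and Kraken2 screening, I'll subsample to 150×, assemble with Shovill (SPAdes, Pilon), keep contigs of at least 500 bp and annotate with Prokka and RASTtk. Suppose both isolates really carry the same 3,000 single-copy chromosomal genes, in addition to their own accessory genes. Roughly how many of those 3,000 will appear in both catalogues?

Let's imagine that we finish with hundreds of the shared genes missing from one catalogue, despite a good gel, a clean blank and the expected Kraken2 result. Working backwards, where could we have lost them?

The last step is annotation, which none of those checks sees. Prokka and RASTtk can name the same gene differently or disagree about a short reading frame. But we are running both isolates through the same tools, and nearly identical sequences usually get the same calls. Provided we match genes by sequence, we should lose only a few borderline ones.

One step earlier, we have assembly and the 500 bp cutoff. Clean reads can still give a fragmented assembly, and A. baumannii often carries many insertion sequences. However, the breaks fall mainly at those elements, rRNA operons and other repeats, which also account for many of the discarded short contigs. Our 3,000 genes are single-copy and will mostly lie within contigs tens to hundreds of kilobases long. To lose even a tenth, we would need roughly 300 kb of unique sequence to disappear, or hundreds of breaks to land destructively inside these genes. With roughly one or two hundred contigs per isolate, mostly ending at repeats, that is implausible.

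Further back, could some sequence never have reached the reads? Library preparation can under-represent very AT-rich stretches, but 39% GC is comfortable territory. At 150×, even a region represented at a fifth of the average still gets 30×, which is enough to assemble.

So we should find nearly all 3,000 in both catalogues, with roughly 2,950 or more as a reasonable estimate. For illustration, 99.5% recovery in each isolate, with independent losses, gives about 2,970. If a particular absence matters for surveillance, we can check it by mapping that isolate's reads to the other's copy.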